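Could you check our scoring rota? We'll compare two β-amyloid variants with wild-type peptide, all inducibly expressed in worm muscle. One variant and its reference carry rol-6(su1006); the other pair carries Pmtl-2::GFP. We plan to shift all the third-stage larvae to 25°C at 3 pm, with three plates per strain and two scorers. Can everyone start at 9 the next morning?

You're applying one timetable to strains with different markers. If a marker is associated with a shift in timing, a window that suits one group can cut off the start of another's response.

In this assay, Rollers paralyze later than intestinal GFP strains with the same construct, despite already moving abnormally. The cause is unsettled. Your 18-hour start may suit them but miss the GFP onset, costing you that pair's comparison and making the Rollers look protected.

Pilot each marker before fixing the rota. Begin the GFP pair at 12 hours, which a 9 pm shift would put at 9 am, and the Rollers between 12 and 18 hours. Score every two hours, then book at least three runs around the windows you find. Within each run, compare each variant's time to 50% paralysis only with that of the reference sharing its marker.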